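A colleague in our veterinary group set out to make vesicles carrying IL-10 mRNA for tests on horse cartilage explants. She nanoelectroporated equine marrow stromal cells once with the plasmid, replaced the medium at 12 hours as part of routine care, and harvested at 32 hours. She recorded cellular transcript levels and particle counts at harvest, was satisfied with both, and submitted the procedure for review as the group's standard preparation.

The procedure is not ready to adopt, because neither reading measures mRNA in the vesicles. Following this kind of poration, vesicle mRNA may be greatest at roughly 8 hours, just when cellular mRNA is, and decline sharply afterward. Release tops out nearer 12 hours, and cellular expression can persist beyond a day. Her medium change may therefore have thrown away the richest vesicles, leaving her to collect poorly loaded ones from cells that still looked productive.

She should repeat the preparation alongside untreated cells and cells porated in buffer only. The latter will show how much release comes from the pulses alone. From the moment of poration through 32 hours, she should save and replace the medium at 4-hour intervals, then purify small vesicles from each sample by size exclusion.

Each interval needs two totals: particles, N, and IL-10 transcript copies, M. The copies should come from RT-qPCR of DNase-treated RNA, calibrated with synthetic mRNA. Wells lacking reverse transcriptase will reveal whether plasmid contributes to a strong early signal.

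Plotting M/N will show when loading fades. Running totals then settle the harvest: ΣM is the mRNA recovered by a given hour, and ΣM/ΣN is the loading of that pool. She should stop where ΣM levels off while ΣN keeps climbing. The first 16 hours are a sensible candidate, with an 8- to 12-hour cutoff worth testing if the explants tolerate only a limited particle dose. Finally, she should verify that the pool holds full-length mRNA and directs IL-10 production in recipient cells.

The expected timings come from limited work in human cells, and horse cells may differ. The standard procedure should follow her own curves, measured in replicate and checked again whenever the cargo or pulses change.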